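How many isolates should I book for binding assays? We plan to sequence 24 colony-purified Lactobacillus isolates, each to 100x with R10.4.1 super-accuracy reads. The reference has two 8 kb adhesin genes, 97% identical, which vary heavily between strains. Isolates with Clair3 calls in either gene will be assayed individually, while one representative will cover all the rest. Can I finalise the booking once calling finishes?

**Best answer:** Multiplexing 24 isolates might raise fears of thin coverage, but 100x apiece is ample.

Your grouping, though, assumes that data from two similar, changeable sources get credited to the right one. When a source strays far from its template, its twin's template can win the match, and the blended evidence supports no clear answer. Adhesin reads can cross over like this, leaving mixed pileups where Clair3 silently misses real SNPs. Your "rest" could contain several genotypes, so you would book too few assays.

Leave time for another analysis first, because an uncalled, normally covered copy of a variant-dense repeat is still unresolved. Look for allele mixtures above the single-copy background, and call again with Medaka using the matching basecaller model (it may recover such SNPs, on limited evidence). Reconstruct both genes from reads anchored in unique flanking DNA, or from an assembly spanning them. Group the isolates by those sequences, and book for that number of groups.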